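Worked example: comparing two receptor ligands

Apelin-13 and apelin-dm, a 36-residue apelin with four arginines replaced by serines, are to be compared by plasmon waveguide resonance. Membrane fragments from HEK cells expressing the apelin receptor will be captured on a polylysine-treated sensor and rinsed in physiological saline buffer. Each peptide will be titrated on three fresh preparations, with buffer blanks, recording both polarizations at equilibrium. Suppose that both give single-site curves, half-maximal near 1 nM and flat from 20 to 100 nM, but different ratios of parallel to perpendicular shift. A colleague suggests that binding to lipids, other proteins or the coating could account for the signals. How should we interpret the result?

I start with what the sensor feels, which is refractive index near its surface, in two directions. Added mass and molecular rearrangement both move the resonances, so peptide sticking anywhere could register, and buffer blanks wouldn't remove it.

What would I see without receptor binding? Cationic peptides can associate with lipids, but in physiological saline that is typically weak, often micromolar, and should keep rising between 20 and 100 nM. Polylysine is positively charged and so a poor trap for them. To imitate these curves, an unrelated site would have to be abundant enough to detect and bind both peptides near 1 nM, despite four arginine substitutions. That is unlikely, and the flat plateau leaves little room for a nonspecific contribution.

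I also wonder whether peptide size explains the ratios. Simply scaling a response would leave its ratio unchanged, but the longer peptide's own mass and orientation can contribute differently to the two polarizations. At roughly 4 versus 1.5 kDa, that could matter when assigning the difference to the receptor itself, though it would still describe the bound complex.

I would interpret this as specific, saturable binding of both peptides to the apelin receptor, with similar apparent affinities near 1 nM. The different ratios indicate structurally different ligand–receptor complexes, consistent with distinct receptor conformations, without establishing different signalling. Receptor-free membranes would provide direct confirmation, but I expect them to show little response over this range.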